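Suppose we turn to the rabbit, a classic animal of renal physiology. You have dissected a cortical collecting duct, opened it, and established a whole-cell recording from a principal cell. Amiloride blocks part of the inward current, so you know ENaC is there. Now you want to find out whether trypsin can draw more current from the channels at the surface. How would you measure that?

You might wait for a steady response, but mouse tubules teach caution. Their response peaks after some 3–5 minutes and then sags, and their collecting duct current climbs even without protease. Waiting can therefore hide real activation or mimic it. So go by the clock. Keep cycling amiloride, and divide the blocker-sensitive current three minutes into trypsin by its value a minute before trypsin. Do likewise in mock-treated cells, and subtract their average ratio. We cannot assume rabbits share the mouse timing, so locate the peak in pilots, then hold one reading time for every cell.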